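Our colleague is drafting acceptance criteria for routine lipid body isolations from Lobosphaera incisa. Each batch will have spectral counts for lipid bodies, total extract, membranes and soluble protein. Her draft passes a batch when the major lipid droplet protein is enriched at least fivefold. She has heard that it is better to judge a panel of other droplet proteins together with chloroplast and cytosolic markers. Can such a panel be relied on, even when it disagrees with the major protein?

Without the panel, the draft would reject usable batches. In this alga the major protein is abundant in the lipid body fraction but essentially unenriched, even when other droplet proteins are clearly enriched. Its fluorescent fusion still goes to droplets in tobacco pollen tubes. Substituting its abundance for its ratio would not help, as abundance alone does not demonstrate purification.

The panel is a sound check that separation has occurred, since it measures both the gain of droplet proteins and the loss of other compartments. It does not certify each protein in a passing batch as a droplet resident. That takes localization against a neutral lipid stain.

For each marker, she should divide its share of the lipid body counts by its share in each control. A batch passes when the other droplet proteins are clearly enriched and the chloroplast and cytosolic markers depleted. A batch in which nothing separates is repeated. The major protein's ratio should set no limit, and highly abundant proteins, especially coat-like ones, should remain eligible for imaging without enrichment.

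We recommend deleting the fivefold requirement and adopting the panel.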